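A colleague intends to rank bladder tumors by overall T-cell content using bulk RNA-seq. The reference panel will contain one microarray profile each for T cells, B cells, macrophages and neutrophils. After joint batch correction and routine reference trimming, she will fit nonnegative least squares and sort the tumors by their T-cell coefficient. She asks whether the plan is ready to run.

The plan suits her question. Additional gene pruning becomes relevant when separately fitted CD4 and CD8 estimates correlate at -0.3 or below, as they do in a few cancers. Her panel has a single T-cell reference, so there are no subset coefficients to trade signal, and an overall ranking does not require any. She can compare that coefficient across tumors, though its size is not comparable with the coefficients of other cell types. She should run the analysis as written and rank the tumors from that fit.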